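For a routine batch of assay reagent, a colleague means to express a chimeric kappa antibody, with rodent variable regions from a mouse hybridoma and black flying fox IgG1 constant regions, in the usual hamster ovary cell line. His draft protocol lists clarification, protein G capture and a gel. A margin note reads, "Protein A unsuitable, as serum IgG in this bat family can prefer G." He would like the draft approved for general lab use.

Approving this quickly would write a false exclusion into the lab's methods. The recombinant antibody comes off either resin in similar condition, and its ELISA binding is at least as good from protein A, probably helped onto both resins by conserved Fc contact residues. Serum may lean towards G because of its other subclasses, or because IgG1 has that leaning itself yet binds A sufficiently, and neither account is the clear favourite. He should delete the note, specify protein A and keep the flow-through to check for losses.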